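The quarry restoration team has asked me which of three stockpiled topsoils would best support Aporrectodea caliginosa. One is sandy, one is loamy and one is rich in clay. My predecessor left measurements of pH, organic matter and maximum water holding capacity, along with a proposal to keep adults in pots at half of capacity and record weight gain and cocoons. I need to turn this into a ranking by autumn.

Would half of capacity feel alike in these pots? It wouldn't, because the clay keeps much of its water in tiny pores. Earthworm cocoon output can fall beyond roughly pF 2 and cease near pF 3, where pF is log10 of suction in hPa. I could end up rejecting a good topsoil because I had underwatered it.

So I need one matric potential throughout, about −40 hPa, or pF 1.6. I'll pack three cores per soil to pot density, saturate them, and weigh them after equilibration at several steps between pF 0 and 2.5. Oven drying will give me water contents and bulk density. From each fitted curve I'll read the volumetric content at pF 1.6, then multiply by water density over dry bulk density to get grams of water per gram of dry soil. Answers around 65–80% of capacity shouldn't alarm me.

After two days I'll put a tensiometer into spare pots without worms. The target rests on few soils and another species, so I'll also try slightly wetter and drier pots.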